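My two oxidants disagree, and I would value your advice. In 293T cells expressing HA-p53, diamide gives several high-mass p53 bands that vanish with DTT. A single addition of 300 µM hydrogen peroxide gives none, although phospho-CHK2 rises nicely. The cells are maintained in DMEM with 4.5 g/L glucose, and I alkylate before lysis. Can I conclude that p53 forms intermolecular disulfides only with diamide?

That conclusion is premature, because the difference may depend on how you feed the cells. Phospho-CHK2 shows that peroxide arrived, and diamide shows that your detection works. Neither excludes rapid removal of peroxide-induced disulfides, which abundant glucose may support through NADPH. With less glucose, the two oxidants can give similar amounts of p53 complexes.

Split your stock into the present medium and 1 g/L glucose DMEM, both with 10% fetal bovine serum and 2 mm glutamine. Nobody has established how long adaptation takes, so test one set the next morning and another several days later. Treat each in its own growth medium, as a last-minute switch to PBS is no substitute for low-glucose culture.

For each medium, prepare untreated, peroxide and 200 µM diamide dishes. Harvest at around 15 minutes, since diamide complexes mostly clear within an hour. Alkylate as before, immunoprecipitate, and blot with and without DTT.

The glucose effect has only limited support, so let this comparison decide. If peroxide remains negative, try continuous generation with glucose oxidase, expecting weaker bands than with diamide.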